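Where does a cell go after crossing a membrane? Migration assays assume that it stays on the far side, where it can be stained and counted. Over a day or more, however, some cells fall into the dish, and a treatment that increases crossing can seem ineffective. A measurement confined to attached material overlooks changes in whatever comes loose.

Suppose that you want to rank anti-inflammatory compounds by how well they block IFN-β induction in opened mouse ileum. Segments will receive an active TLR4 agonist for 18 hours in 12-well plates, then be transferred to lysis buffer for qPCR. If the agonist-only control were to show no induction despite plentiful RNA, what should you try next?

This harvest also depends on attachment, so the signal may be in the portion that never reaches the assay.

| Part | Migration assay | Ileal culture |
|---|---|---|
| Measured | Cells on the membrane | Remaining wall |
| Overlooked | Fallen cells | Shed villi |
| False verdict | No extra crossing | No induction to block |

The match has a limit. Cell counts can be added together, whereas mixing RNA can bury a response under unchanging wall transcripts.

Shed villi can be the only place where induction is detectable, so sample them separately before changing the dose or timing. Collect medium and rinses with a wide-bore tip, try 500 × g for five minutes at 4 °C, and lyse the pellet straight away. Match all groups for Peyer's patches within each mouse, since villi from patch-free segments can respond less and so mimic inhibition.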